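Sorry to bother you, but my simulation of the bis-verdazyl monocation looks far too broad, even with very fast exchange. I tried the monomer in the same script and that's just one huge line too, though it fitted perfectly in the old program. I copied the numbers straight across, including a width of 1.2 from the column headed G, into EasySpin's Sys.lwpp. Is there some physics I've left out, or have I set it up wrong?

It's almost certainly the units. EasySpin takes Sys.lwpp in millitesla, so your 1.2 G should be entered as 0.12. You're currently simulating a 12 G width, about twice a typical verdazyl nitrogen splitting, which merges everything into one line however fast the exchange is.

Check the couplings too, because Sys.A is in MHz. If you copied those in gauss, multiply them by 2.80, so that 6 G becomes about 16.8 MHz. Exp.Range and Exp.ModAmp are in mT, and Exp.mwFreq is in GHz.

Run the monomer first and overlay it on the old fit. If the structure returns but the shape is slightly off, check the old program's width convention. A single number in Sys.lwpp means a Gaussian peak-to-peak width, whereas [0 0.12] gives a Lorentzian. If the old value was a full width at half maximum, use Sys.lw instead.

Once the monomer matches, go back to the dimer. At very fast exchange it should agree with a plain simulation using twice as many nitrogens at half the couplings, which is a handy check on the exchange code.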